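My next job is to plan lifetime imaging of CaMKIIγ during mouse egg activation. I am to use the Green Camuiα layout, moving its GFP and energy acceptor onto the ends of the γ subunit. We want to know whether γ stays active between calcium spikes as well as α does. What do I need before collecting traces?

The natural first move is to inject and image. But sustained CaMKII activity relies on neighbouring subunits, and in cleared HEK293 lysate this layout gives plenty of undersized material on β, though α is full size. I can't assume either outcome for γ in eggs, where incomplete complexes might look like brief activity.

I'll compare egg extracts containing the sensor or singly GFP-tagged γ by size-exclusion chromatography, against a full-size GFP-CaMKIIα marker. I'll also blot supernatants and pellets for GFP fragments. If both constructs are intact and full size, I'll start calibration.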